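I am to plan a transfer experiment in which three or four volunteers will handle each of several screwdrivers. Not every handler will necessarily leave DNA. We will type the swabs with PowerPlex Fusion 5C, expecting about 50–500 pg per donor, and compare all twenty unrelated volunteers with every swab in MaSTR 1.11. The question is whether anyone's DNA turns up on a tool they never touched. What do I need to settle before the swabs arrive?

Above all, I need to choose which likelihood ratio (LR) counts as finding someone. If four people handle a tool and only three leave DNA, I could easily model one too many. MaSTR then gives non-contributors Simple LRs from roughly ten thousand to tens of billions, which I would mistake for indirect transfer. Their Overall LRs stay below or near 1.

Simple is tempting because it is labelled "sub-source", but it ignores contributor position. Overall, labelled "sub-sub-source", keeps a volunteer in one position at every locus and averages those whole-profile LRs over positions. That answers my question of whether the volunteer contributed at all.

Could I just count low? No, because with one too few and nobody known, Overall puts most minor or equal donors below 1. Undercounting with a minor donor entered as known can make both LRs exclude even the main handler.

So I will work in this order.

1. I will run a mixture of known composition at its true count and at one more, noting both LRs for its donors and several outsiders.
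2. At both counts I will test many simulated non-contributors. No more than about one in a thousand should reach 1,000.
3. If both LRs put outsiders well above 1, I will investigate the model. If neither does, I will confirm our version's definitions and try further mixtures. If Simple alone does, I will proceed with Overall.
4. For any swab with a doubtful count, I will run every plausible number, allowing 3–30 minutes per extra run. How much that helps with unknown mixtures is unproven, but it is the first thing to try.

Once the check supports it, my results table will carry Overall LRs, and I will flag every finding of transfer that changes with the count.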